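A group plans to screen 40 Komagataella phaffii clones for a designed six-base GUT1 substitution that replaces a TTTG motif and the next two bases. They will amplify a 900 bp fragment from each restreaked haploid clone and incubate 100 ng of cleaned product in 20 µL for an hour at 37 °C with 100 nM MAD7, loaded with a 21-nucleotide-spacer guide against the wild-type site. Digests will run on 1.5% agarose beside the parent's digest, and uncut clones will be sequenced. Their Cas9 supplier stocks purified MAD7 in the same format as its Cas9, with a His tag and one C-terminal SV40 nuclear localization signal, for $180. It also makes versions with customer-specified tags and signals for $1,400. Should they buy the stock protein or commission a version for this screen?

The stock format is designed for delivery into cells, where the number and type of localization signals can affect editing, and a single SV40 signal need not be optimal in K. phaffii. In this screen, however, the protein meets purified PCR product in a tube. There is no nuclear envelope to cross, and neither a His tag nor a short C-terminal signal is expected to prevent cleavage. Custom signals would improve a step that the assay does not contain.

The reaction conditions also suit the enzyme. MAD7 is active at 37 °C, and the yeast's lower growth temperature is irrelevant. At a typical 650 daltons per base pair, 100 ng of a 900 bp fragment in 20 µL is about 8.5 nM, so the enzyme is in roughly twelvefold excess and need not turn over. Its collateral activity mainly attacks single-stranded DNA and should not obscure a double-stranded digest.

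Discrimination could fail if the edited site remained a substrate, since MAD7 tolerates some variation in its T-rich PAM. Here, though, the substitution replaces the TTTG PAM and the first two seed bases together, making substantial cleavage unlikely. A different tag would not improve that specificity anyway. Restreaked haploid clones should each carry one allele, so mixed patterns should be rare. A weak guide or failed reagent would show in the parent's digest, and any unintended mutation that blocks cutting will be identified by the planned sequencing.

The group should buy the $180 stock protein and run the screen as designed. Confidence is high that the extra $1,220 would bring no benefit.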